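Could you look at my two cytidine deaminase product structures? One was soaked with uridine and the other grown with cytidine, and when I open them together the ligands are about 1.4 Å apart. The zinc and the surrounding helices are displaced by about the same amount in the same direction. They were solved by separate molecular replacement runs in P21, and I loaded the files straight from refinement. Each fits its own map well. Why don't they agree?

Your two structures almost certainly sit on different origins. In P21 the origin can lie anywhere along b, so separate molecular replacement runs can place the same molecule at different heights and fit the data equally well. That would explain why the ligand, zinc and helices all move together.

To confirm it, compare the coordinates of the zinc and a few C-alpha atoms far from the active site. An origin shift gives nearly the same 1.4 Å difference in y for all of them, with little change in x or z.

For a quick comparison, use SSM Superpose in Coot, or LSQ Superpose on the protein C-alpha atoms, moving the whole molecule so that the ligand and zinc follow. I'd expect an RMSD of about 0.2 to 0.4 Å and overlapping ligands, since cytidine should have been converted to uridine during crystallisation. The map won't follow automatically, so use Transform Map by LSQ Model Fit to view both densities together, and don't refine the superposed copy.

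For a lasting fix, take the better model without its ligand and waters, rigid-body refine it against the other dataset, then rebuild and refine. Use that model's free-R flags for both. Alternatively, phenix.find_alt_orig_sym_mate will put your existing model on the reference origin, after which you should recalculate its maps. Starting future datasets from one reference model avoids the problem.

If the shift isn't along b, compare the unit cells, because soaking or cooling can change the packing enough to move the whole molecule. Superposition handles that too. If an offset remains afterwards, check that you paired equivalent subunits and fit one chain at a time. Only a displacement relative to the rest of that chain would suggest a real active-site change, which you should check with omit maps.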